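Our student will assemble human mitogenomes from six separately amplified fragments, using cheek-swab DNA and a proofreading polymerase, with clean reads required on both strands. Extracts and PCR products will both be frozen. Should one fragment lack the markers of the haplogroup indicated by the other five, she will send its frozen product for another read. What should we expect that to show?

Miscalled bases are the usual fear, but clean reads on both strands largely dispose of that.

What catches my eye is that the check begins after the material has been divided among tubes, and covers just one of them. A repeat inherits every misassignment made before its starting point. It also leaves the origin of everything unrepeated unknown.

So expect the same sequence again, whether or not that tube belongs to your volunteer. Your student might then treat the missing markers as real reversions. Even a new PCR of that fragment could mislead her, because if the other five came from a different swab, it would reproduce faithfully within a largely wrong genome.

The minority fragment is usually the stray, but it can be the only one from the right person, and confirming it never confirms its neighbours. Have her thaw the original extract and amplify both the whole discordant fragment, overlaps included, and at least one of the five at lineage-distinguishing sites. If only the discordant one changes, and now fits, she should replace it completely. If it stays and the majority changes, she should sequence the entire genome anew.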